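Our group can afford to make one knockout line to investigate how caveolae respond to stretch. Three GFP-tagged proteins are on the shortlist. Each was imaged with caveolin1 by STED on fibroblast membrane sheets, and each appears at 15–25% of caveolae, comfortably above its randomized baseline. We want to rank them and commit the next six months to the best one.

The ranking depends on what produces each overlap. A caveola is about 100 nm wide, STED resolves 40–60 nm, and caveolae frequently border clathrin structures. A spot can therefore score positive through its own protein or through protein on a neighboring clathrin rim.

If a fraction f of caveolae lies near clathrin, then

total occupancy = f × near occupancy + (1 − f) × far occupancy.

A clathrin protein feeds mainly the first term, whereas a caveolar partner can feed both. Either total could be about 20%. Randomization erases the adjacency and uniform membrane controls ignore it, so both proteins can pass.

To separate the terms, image each candidate, caveolin1, and clathrin together. Count a caveola as occupied when above-background signal falls within about 75 nm of its center. Define far as beyond 100–150 nm from a clathrin edge, trying several values because this split is unvalidated.

Choose among candidates whose far occupancy exceeds both chance and that of dynamin2, a clathrin-associated reference imaged in parallel. Ranking by totals could commit your knockout to a clathrin protein.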